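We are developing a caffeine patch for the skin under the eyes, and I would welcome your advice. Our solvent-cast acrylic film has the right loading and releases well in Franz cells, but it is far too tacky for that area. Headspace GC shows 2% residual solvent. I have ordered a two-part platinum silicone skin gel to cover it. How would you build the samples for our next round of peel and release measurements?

Dry your film further, coat the uncured silicone directly onto it, and heat the two together. Gel that is cured elsewhere and then laminated can part from acrylic and stay under the wearer's eye. Applying it as a liquid probably lets it wet and grip the film before it crosslinks.

1. Bring that 2% solvent below 1%, or the silicone may not cure fully. Try 80 °C for an hour and repeat the GC. Make sure the film is even, since this also affects curing.
2. Fix the cooled film flat on a paper carrier with the acrylic upward.
3. Combine the parts 1:1, if your grade specifies that ratio, in a centrifugal mixer, or stir and degas. Plan on roughly half an hour of working time at 25 °C.
4. Spread 15–20 mg/cm² with a blade that overhangs the film. Treat 10 mg/cm² as marginal, however attractive a thinner cosmetic patch may be.
5. Give it either 20 minutes at 80 °C or 10 minutes at 100 °C.
6. Weigh equal punches with and without silicone. The difference divided by punch area is your coat weight. Gaps of 400–600 µm correspond to very roughly 10–20 mg/cm², but calibrate your own equipment.
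7. Cover the cured surface with low-density polyethylene and cut your shapes. You should not need a fluorosilicone liner.
8. Press several onto a test surface and lift them. If gel smears or remains, revisit drying, thickness and oven conditions before making more.

These settings come from pirfenidone in a single acrylic and silicone pairing, so start with a small piece. Confirm that nothing in your formula poisons the catalyst, and assay caffeine before and after heating. Then rerun the Franz cells at two coat weights. Poor solubility in silicone is not enough reason to thin the layer unless those measurements support it.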